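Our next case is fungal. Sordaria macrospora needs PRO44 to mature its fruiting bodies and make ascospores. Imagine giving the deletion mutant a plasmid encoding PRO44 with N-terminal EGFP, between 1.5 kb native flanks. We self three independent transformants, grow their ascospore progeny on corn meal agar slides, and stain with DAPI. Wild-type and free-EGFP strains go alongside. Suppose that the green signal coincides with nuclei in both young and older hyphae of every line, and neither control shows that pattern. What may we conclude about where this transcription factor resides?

We should first notice that the hyphae we are imaging grew from ascospores of selfed transformants. An N-terminal EGFP adds about 27 kDa and could interfere with folding or targeting, leaving us watching a protein that no longer does its job. But the deletion mutant cannot make ascospores, and the fusion is the only source of PRO44 in these strains. By obtaining progeny, we have already shown that the tagged protein supports fruiting body maturation. Three independent transformants make a lucky integration event an implausible explanation, so we can let that worry go.

The controls tell us what produces the pattern. The wild type shows that nuclear autofluorescence or bleed-through from DAPI is not responsible. Free EGFP is small enough to diffuse into nuclei, but it does not give the same nuclear pattern, so the accumulation depends on the PRO44 portion of the fusion. The native flanks also favour expression near the normal level, and the agreement among lines shows that the localisation is reproducible.

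We may therefore conclude that PRO44 resides predominantly in the nuclei of both young and older hyphae under these growth conditions. That is where we would expect a transcription factor to act, and its presence in young hyphae tells us that it is already nuclear during vegetative growth, before they take any part in building a fruiting body.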